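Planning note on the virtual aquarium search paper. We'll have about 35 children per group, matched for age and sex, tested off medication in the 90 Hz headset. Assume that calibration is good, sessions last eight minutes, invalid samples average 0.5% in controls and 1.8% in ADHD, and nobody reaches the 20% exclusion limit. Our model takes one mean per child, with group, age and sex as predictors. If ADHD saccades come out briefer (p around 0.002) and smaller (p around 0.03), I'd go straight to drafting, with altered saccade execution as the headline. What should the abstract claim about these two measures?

Briefer and smaller saccades would not be two independent signs of altered execution, because duration normally rises with amplitude. Children who search with shorter hops between fish could show both with entirely normal motor control. The smaller p value for duration doesn't settle this, since duration may simply vary less between children.

Could the recording produce the pattern too? Matching, good calibration and testing off medication remove several obvious confounds, and coarse sampling alone affects both groups. But invalid samples are over three times as common in ADHD. At 90 Hz, samples are 11 ms apart, so a typical saccade spans only three to five. If losses were scattered, about 7% of four-sample saccades would be hit in ADHD, against 2% in controls. Splitting or truncating those events makes them briefer and smaller, while discarding them preferentially removes long ones. The shift might be only a millisecond, but averaging hundreds of saccades per child preserves that bias while shrinking random error.

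If the losses are mostly clustered in blinks, fewer real saccades would be hit, although blink edges can create spurious short ones. The 20% limit protects against neither problem, and your model would attribute both to diagnosis. I can't say that artifact is the likeliest explanation, but it is plausible enough to undermine the headline.

Before drafting, I would refit both models with each child's invalid fraction as a covariate, using only saccades well clear of gaps. If the duration difference survives, I would then compare durations at matched amplitudes, which is what an execution claim needs.

On the results you describe, the abstract should say only that detected saccades were briefer and smaller in the ADHD group, which also had more tracking loss. Keep altered execution out of the headline unless it passes both checks.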